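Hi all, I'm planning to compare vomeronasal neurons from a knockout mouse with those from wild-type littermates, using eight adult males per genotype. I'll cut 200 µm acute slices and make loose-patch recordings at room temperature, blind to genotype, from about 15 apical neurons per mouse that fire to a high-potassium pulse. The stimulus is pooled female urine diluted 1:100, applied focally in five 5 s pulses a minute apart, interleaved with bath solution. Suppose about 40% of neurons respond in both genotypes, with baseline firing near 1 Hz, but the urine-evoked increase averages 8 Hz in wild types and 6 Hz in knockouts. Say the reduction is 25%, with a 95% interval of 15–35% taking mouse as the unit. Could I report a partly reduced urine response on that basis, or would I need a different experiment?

The first place I could be misled is at the pipette, where flow alone might excite a neuron, but the interleaved bath pulses cover that. Urine also brings salts. Assuming a typical 200 to 300 mM potassium, the dilution adds 2 to 3 mM, which could depolarize cells slightly. However, about 60% of these potassium-responsive neurons would be ignoring the stimulus, which argues against general depolarization, and both genotypes receive the same pool.

Next the stimulus has to reach a healthy dendrite. Slice damage and pipette position will vary, but with littermates and blind recording I would expect that to add noise without favouring a genotype. The potassium test could exclude severely affected knockout cells, so my conclusion applies to excitable apical neurons, which is the population the experiment set out to sample.

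Could the knockout have lost one class of responders, leaving naturally weaker ones? That should lower the responding fraction, which stays near 40%. Likewise, weak responses slipping below the detection threshold would tend to shrink the difference among responders. Adaptation over five pulses might contribute, but with identical timing, greater adaptation in knockouts would still be a reduced response to this stimulus.

Then the spikes become a rate. Matching 1 Hz baselines mean that subtraction isn't creating the gap, and nothing here suggests that spikes are being missed selectively in one genotype. Finally, the roughly six responders per animal are not being treated as independent. The interval rests on eight mice per genotype and comfortably excludes both no effect and complete loss.

None of these concerns undermines the comparison. Separating transduction from spike generation would take other work, but the proposed claim doesn't depend on that. I would confidently report, without a different experiment, that urine-evoked firing in apical neurons at 1:100 was reduced by 25% (95% interval 15 to 35%), with similar baseline firing and responder proportions.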